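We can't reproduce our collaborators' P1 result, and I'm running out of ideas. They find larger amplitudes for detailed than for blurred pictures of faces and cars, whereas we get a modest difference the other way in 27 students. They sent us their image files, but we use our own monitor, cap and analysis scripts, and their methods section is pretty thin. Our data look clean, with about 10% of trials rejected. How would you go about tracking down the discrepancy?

My first suspect is how the images appear on your screen. Swap a few raw datasets and run both pipelines on them. If the effect follows the scripts, it's the analysis, and otherwise look at presentation.

1. Match size in degrees, using their viewing distance and image width. Smaller images push detail to higher spatial frequencies, which can weaken P1.
2. Match gamma correction, background luminance and any contrast scaling at run time, and turn off image resizing. P1 is sensitive to contrast.
3. Copy their reference, electrodes and time window. Small, central, detailed faces can evoke a negativity that cancels P1 at O1, Oz and O2. This varies between labs, as does which condition is larger, so plot each condition at each site. If polarity reverses, measure all conditions at PO7/PO8, checking that your window covers a positive peak in each.

If that fails, test a few people in both labs with their presentation script, and compare confidence intervals, as the original effect may be overestimated.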